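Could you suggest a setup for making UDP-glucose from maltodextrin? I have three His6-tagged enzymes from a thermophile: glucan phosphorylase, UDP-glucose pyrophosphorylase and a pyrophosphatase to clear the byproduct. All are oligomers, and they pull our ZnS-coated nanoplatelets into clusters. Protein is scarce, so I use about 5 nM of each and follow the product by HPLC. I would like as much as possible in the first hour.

Give the platelets one enzyme at a time, following the chemistry: phosphorylase, pyrophosphorylase, then pyrophosphatase. Have the platelets in buffer first, and follow each addition with gentle mixing and a 10-minute pause.

These proteins stick rapidly and hold on, so your pipetting sequence probably sets who sits beside whom. An enzyme cocktail is easier but is likely to yield less, and loading backward less again.

Also try alternating a third of the platelets with each enzyme, particles first, at 10-minute intervals. Fresh portions help with quantum dots, but that remains unproven for platelets.

Not every lab sees a gain, so run both alongside a cocktail-loaded sample and free enzymes, three tubes each. Match protein concentrations and the final incubation, start with substrates and cofactors, and keep the tubes off the shaker. Take early HPLC samples, when any advantage should be clearest.

With the winner, vary the platelet concentration on either side of roughly 1 nM while holding enzymes constant. Too much can reduce output, possibly because large aggregates settle.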